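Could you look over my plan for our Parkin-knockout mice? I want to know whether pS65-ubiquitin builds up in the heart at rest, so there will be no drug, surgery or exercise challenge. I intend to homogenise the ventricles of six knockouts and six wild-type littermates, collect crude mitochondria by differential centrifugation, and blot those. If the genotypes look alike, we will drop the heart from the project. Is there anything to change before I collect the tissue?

Isolating mitochondria is the standard way to look for a scarce mitochondrial mark, but it can hide the very difference you want. Untreated young adult flies lacking parkin carry abundant pS65-Ub that is obvious in whole lysate, while their crude mitochondrial fractions look much like wild type. Mouse heart may or may not behave that way, so a negative from fractions alone is too weak a reason to abandon it. I would proceed as follows.

1. Mince each animal's ventricles on ice, mix the pieces and divide them in two, so that both preparations start from the same material.
2. Put one portion straight into cold RIPA (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) with protease and phosphatase inhibitors. The fly recipe takes 180 µL for 5–20 animals, so work out a suitable volume on spare heart.
3. Homogenise with 1.4 mm ceramic beads. Begin with three 10-second bursts, chilling between them, and check that the tissue has dispersed. Leave it on ice for 10 minutes.
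4. Spin at 21,000 × g for 5 minutes. Transfer the supernatant and spin it for 10 more.
5. Take the other portion through your normal isolation, also with inhibitors.
6. Load 30 µg per lane, with both genotypes and both preparations on a single membrane, and read them at a single exposure. Include Pink1-knockout heart to confirm what the antibody is detecting.
7. Compare knockout with wild type within each preparation. Merely finding some signal in the mitochondrial lanes does not show that you have recovered it all.

If the lysates show an excess and the fractions preserve it, you can use fractions. If only the lysates show it, measure the cohort in lysate. If neither does, your negative is much better supported. Split the hearts, and keep the tissue in the project until you have read that blot.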